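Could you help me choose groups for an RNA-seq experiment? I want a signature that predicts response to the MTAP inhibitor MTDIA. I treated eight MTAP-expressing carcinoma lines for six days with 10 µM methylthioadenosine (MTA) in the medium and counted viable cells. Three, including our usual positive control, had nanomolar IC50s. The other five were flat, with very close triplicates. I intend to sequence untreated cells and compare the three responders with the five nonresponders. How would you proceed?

Hold the sequencing until those five lines have had at least 12 days of treatment. A line that is flat on day 6 can have a nanomolar IC50 by day 12, so your signature might only separate fast responders from slow ones. Your control and triplicates show that the drug works and the counts are precise, but cannot show that you waited long enough. Slow lines may compensate at first by raising MTAP, although that link is only correlative.

1. Retest all eight across a wide MTDIA series from about 1 nM, at 0, 10 and 20 µM MTA, with MTA-only controls. Some lines need the higher supplement to reveal their sensitivity.
2. Renew medium and both compounds every 48 hours.
3. Count an aliquot on days 4, 8 and 12, moving the remainder to larger vessels to keep controls growing.
4. Correct for removed cells, divide by the matching MTA-only count, and find the dose giving 0.5.
5. Extend any run whose IC50 is still falling, and repeat erratic readings.

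Assign a line to your nonresponder group only if it stays flat throughout.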